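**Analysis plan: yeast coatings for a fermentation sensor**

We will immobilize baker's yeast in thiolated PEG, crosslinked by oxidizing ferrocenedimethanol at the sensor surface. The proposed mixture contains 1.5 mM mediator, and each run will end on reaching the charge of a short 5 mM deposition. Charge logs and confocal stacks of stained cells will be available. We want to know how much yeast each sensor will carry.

Loading will be measured from images, because charge can mislead. With live E. coli, runs of up to two minutes at 0.5–2 mM pass charge yet trap few cells. Yeast can be trapped at 5 mM, but whether lower concentrations fail for them is unknown.

We will therefore deposit yeast at 1.5 and 5 mM to equal charge, with identical delays after loading, then rinse and compare thickness and cell signal. If both agree, we will adopt 1.5 mM. If it falls well short, we will raise the concentration instead of extending the run.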